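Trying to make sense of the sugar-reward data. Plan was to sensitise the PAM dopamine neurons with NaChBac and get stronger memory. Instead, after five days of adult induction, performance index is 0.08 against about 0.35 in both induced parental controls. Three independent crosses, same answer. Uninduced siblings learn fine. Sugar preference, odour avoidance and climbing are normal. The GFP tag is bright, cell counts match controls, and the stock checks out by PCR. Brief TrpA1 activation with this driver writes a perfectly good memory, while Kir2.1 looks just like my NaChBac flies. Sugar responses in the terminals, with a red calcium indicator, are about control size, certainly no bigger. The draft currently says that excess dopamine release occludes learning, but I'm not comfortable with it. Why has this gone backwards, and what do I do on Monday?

My best bet is that NaChBac has suppressed spiking, which fits the Kir2.1 match. In Kenyon cells, days of expression can nearly abolish spikes while terminal calcium looks normal, probably because slow depolarisations still open calcium channels. Whether PAM neurons do this needs testing, but your imaging doesn't exclude it. Take occlusion out of the draft, since nothing yet shows excess dopamine.

On Monday, arrange in vivo patching at day five, about ten cells each from NaChBac flies and induced controls. Hold near −60 mV and give one-second steps from −40 to +100 pA in 10 pA increments, adjusted so controls fire reliably. Count only fast spikes, scoring plateaus separately. Fewer spikes with unchanged input resistance would confirm suppression. If you can't patch, image sugar responses in the somata, including nonresponders. Meanwhile, reanalyse your movies by compartment, including baseline and spontaneous events, since averaging could hide silent compartments.

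If spiking is intact, consider depleted stores, reduced release, desensitised receptors, or tonic release that blurs reward or speeds forgetting. Compare inductions of one, two and five days, testing immediately after training. Early preservation at comparable expression favours adaptation. Rescue by L-DOPA, about 1 mg/ml for the last two days including starvation, with treated controls, would suggest depleted stores. Then try a red GRAB-DA sensor in Kenyon cells under LexA control. Reduced sugar-evoked dopamine indicates release failure, raised baseline with little increment supports occlusion, and normal release points to the Kenyon cells.

For stronger memory, switch to CsChrimson during training only, with dilute sugar to avoid a ceiling. For now, write that prolonged NaChBac expression in PAM neurons impairs appetitive memory.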